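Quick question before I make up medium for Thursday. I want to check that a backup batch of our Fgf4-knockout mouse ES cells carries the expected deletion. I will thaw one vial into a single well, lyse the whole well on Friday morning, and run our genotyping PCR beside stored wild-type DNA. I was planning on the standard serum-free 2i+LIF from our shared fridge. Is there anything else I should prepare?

The shared bottle is fine. Fgf4 knockouts do proliferate much more slowly when maintained long term in serum-free 2i+LIF, and for a continuing stock I would suggest adding 10% fetal bovine serum. Your cells will be lysed the day after thawing, though, and a growth problem in extended culture cannot alter which allele the PCR detects. Plate them in the standard medium on Thursday, collect the DNA on Friday, and run it with your wild-type sample and a no-template control as usual.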